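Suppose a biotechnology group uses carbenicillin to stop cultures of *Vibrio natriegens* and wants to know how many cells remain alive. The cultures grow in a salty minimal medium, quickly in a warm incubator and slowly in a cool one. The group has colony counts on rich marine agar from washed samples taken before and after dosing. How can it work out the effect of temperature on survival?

Begin with what makes a colony. A cell must survive the drug, with probability S, and then grow on agar, with probability r. Assuming untreated cells plate fully, the measured protection is

(S_slow/S_fast) × (r_slow/r_fast).

The second factor need not equal one. Wall-damaged cells can recover in liquid yet die on rich agar, and r can be around one in fifty for fast cultures while staying near one for slow cultures. Protection then looks about fiftyfold too large. That magnitude rests on one *E. coli* strain with ampicillin, so it cannot serve as a correction here. We need a count that avoids the plate.

1. Wash out the drug and restore the original volume with the medium used during treatment. Make at least three tenfold series in that drug-free medium, far enough that the last wells stay sterile.

2. Incubate at each culture's growth temperature, limiting evaporation, until no new wells cloud. One cell needs its lag plus about 28 doublings to become visible.

3. Let λ be viable cells per mL, and let each well at dilution i retain vᵢ mL of original sample. Cells are distributed at random, so a well stays clear with Poisson probability exp(−λvᵢ).

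4. If pᵢ of nᵢ wells grow, the log likelihood, apart from a constant, is Σ[pᵢ ln(1 − exp(−λvᵢ)) − (nᵢ − pᵢ)λvᵢ].

5. Setting its derivative to zero gives Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ. Solve numerically for λ, the most probable number. Its log₁₀ has a standard error near 0.58/√n for n wells per dilution, so modest effects require many wells and independent cultures.

6. Count pretreatment samples identically, calculate S = λ_after/λ_before, and compare S between temperatures.

7. Plate the same suspensions and estimate r as colonies per mL divided by λ. It should be near one before dosing. After dosing, check it at each temperature, because agreement in the cool culture cannot validate plates for the warm one.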